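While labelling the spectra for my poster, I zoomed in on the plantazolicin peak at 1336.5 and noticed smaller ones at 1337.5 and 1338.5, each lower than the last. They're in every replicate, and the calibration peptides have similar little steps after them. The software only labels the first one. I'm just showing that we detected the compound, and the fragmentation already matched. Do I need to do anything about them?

No, those are normal isotope peaks. Some molecules contain one or more heavier atoms, mostly carbon-13, giving peaks about 1 m/z apart for a singly charged ion. Your calibrants show them for the same reason, and the software labels only the first, monoisotopic peak by design.

For the poster:

- Label just 1336.5 as plantazolicin, [M+H]+, and leave the smaller peaks visible.
- Mention the matching fragmentation, since that is your strongest evidence for the identification.

A caption such as "Plantazolicin was detected at m/z 1336.5 ([M+H]+, monoisotopic) and its identity confirmed by MS/MS" covers it.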